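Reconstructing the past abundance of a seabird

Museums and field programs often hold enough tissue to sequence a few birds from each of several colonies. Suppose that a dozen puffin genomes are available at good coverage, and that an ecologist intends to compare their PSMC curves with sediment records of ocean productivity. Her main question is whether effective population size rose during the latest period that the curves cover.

Before a recent peak is matched to an environmental record, it must be tested against the way time was divided. PSMC sometimes inflates one young interval, imitating a boom and collapse. Splitting the first interval is the customary repair, but it can also put a spike into a previously clean curve. Two birds from one colony may respond in opposite ways.

The pattern is therefore chosen per individual. Fit each genome with `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, leaving other options alone. The unsplit fit is essential, because it can expose an artifact common to both split fits. Overlay the three and adopt the one that minimizes single-interval spikes, without penalizing broad rises. A spike missing from any fit is probably artificial, while one present in all three remains unresolved. State each bird's pattern, and accept colony differences only if they also appear under a common one.

This two-way behavior is documented in a single mammal species, and its frequency is unknown. Check the younger history with SMC++, and draw no PSMC conclusions about roughly the last thousand generations.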